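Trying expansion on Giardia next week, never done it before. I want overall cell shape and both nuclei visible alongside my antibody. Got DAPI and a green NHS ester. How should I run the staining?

Stain after gelation and denaturation, with antibodies first, then NHS ester and DAPI. Assuming standard U-ExM, I'd do this:

- Let trophozoites attach to poly-lysine coverslips at 37 °C before fixing, since chilling detaches them.
- After the first expansion, shrink the gel in PBS and block for 30 minutes in 2% BSA.
- Incubate in primary overnight at about twice your usual immunofluorescence concentration, then in a red or far-red secondary at 1:500 for 2.5 hours at 37 °C. Wash three times for 10 minutes in PBS with 0.1% Tween after each.
- Rinse in plain PBS, then add 10 µg/mL NHS ester and 1 to 2 µg/mL DAPI in PBS for 90 minutes, rocking in the dark. Dilute the ester from dry DMSO at the last moment, and avoid Tris and glycine, which consume it.
- Wash three times, expand fully in water and mount cell side down on poly-lysine glass to limit drift.

Expect a bright ventral disc and axonemes, a fainter cell body and two nuclei. DAPI can leach out in water, so image that day or restain briefly.

Cut the gel up first and keep spares. Not every antibody recognises denatured protein, so run an anti-tubulin control on one piece. If only yours fails, try staining before gelation. If the cell outline is too faint, try a spare with the ester in 3% BSA/PBS. This brings out cell and nuclear boundaries with DyLight 488 in Plasmodium, but may not carry over to your dye or Giardia.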